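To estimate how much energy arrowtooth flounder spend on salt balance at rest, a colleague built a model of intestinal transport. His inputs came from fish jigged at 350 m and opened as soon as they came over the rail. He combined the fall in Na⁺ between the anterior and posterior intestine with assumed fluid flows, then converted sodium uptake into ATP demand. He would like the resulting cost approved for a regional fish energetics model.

The cost should wait, because the sodium drop behind it may come from capture. Rapid hauling probably pushes seawater into the anterior intestine, even in flatfish lacking a swim bladder, adding NaCl and diluting Mg²⁺. The model would count that as resting transport.

Hold surviving flounder at bottom temperature, sampling over several weeks until values stabilise, with at least four unfed, undisturbed days before each sampling. Confirm that gut and plasma osmolality nearly agree, then rebuild the estimate from those fish. Keep the original samples only as a capture-affected comparison.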